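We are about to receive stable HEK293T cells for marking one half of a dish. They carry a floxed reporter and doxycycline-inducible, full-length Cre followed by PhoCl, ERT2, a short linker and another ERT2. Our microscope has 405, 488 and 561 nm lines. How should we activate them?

Two anchors make me check what release involves. If each needs its own cut, modest cutting efficiencies multiply into a poor yield. That is one suggested reason why Cre caged on both sides can photoconvert without recombining, the other being a shortened N-terminus.

Your Cre is complete, though, and both anchors hang from the same PhoCl. There is no second cut to wait for, so use the normal procedure with the construct as it is.

Give doxycycline for 24 hours, starting at 2-10 nM, and wash it out. Promptly apply 405 nm light at 0.5 mW/mm², in three 30-second pulses four hours apart. Score the reporter after five to six days, alongside the usual untreated, light-only and doxycycline-only controls.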